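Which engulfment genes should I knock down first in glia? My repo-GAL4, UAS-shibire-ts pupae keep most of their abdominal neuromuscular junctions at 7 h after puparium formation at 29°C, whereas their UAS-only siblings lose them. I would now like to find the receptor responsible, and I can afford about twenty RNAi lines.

Your only pupae carrying repo-GAL4 are the experimental ones. That driver can preserve half or more of junctions without any shibire, so you may have no glial effect to pursue. Before ordering, cross the driver to your background strain and run it beside both existing genotypes, because baselines may differ between stocks. Subtract the higher control's arrested proportion from the experimental proportion. If the driver alone arrests heavily, backcross or replace it. Otherwise all twenty knockdowns could look like hits. Even a real excess would not yet demonstrate engulfment.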